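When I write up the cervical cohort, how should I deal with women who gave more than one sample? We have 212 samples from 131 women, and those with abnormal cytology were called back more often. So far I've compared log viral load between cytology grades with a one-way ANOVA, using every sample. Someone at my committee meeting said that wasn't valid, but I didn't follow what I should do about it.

Keep all 212 samples, but replace the ANOVA with a linear mixed model that has a random intercept for each woman. ANOVA assumes independent observations, whereas samples from the same woman tend to resemble each other, so your p-values are probably too small. In R, with lmerTest loaded, use lmer(log_load ~ grade + (1 | woman), data = d), with grade as a factor recorded at each visit. Women with one sample still contribute. Add age and time since first visit if you have them, and use emmeans for Tukey-adjusted comparisons.

The callbacks are a second issue, because women with abnormal cytology are overrepresented. The mixed model copes reasonably well when recall depends on earlier results that are in the model, but check it by repeating your ANOVA on only the first sample from each of the 131 women. If the estimates agree, say so. If they differ, lead with the first-sample analysis, which is least affected by recall. Exclude post-treatment samples or analyse them separately.

In the write-up, give the numbers of women and samples per grade, describe the recall policy, and back-transform differences to fold changes with 95% confidence intervals. Your methods could read: "Log viral load was compared between cytology grades using a linear mixed model with a random intercept per participant, with a sensitivity analysis restricted to first samples."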